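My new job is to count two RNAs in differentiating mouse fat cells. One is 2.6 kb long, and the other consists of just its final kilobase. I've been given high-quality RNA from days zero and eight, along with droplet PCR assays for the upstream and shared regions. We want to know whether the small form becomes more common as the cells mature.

I need unbroken cDNAs, since hexamers would manufacture apparent small forms. I'll use SuperScript IV with one gene-specific 3′ primer, which can span nearly 3 kb, then partition below 20% occupancy. Double positives indicate long molecules, and shared-only droplets indicate short ones.

For two-region integrity of purified synthetic RNA, I'd choose Poisson-corrected one-step instead. It can approach electrophoresis around 9 kb, where hexamer or oligo(dT) two-step can lose linkage.

Both workflows can mimic breakage, and nobody knows why labs disagree, so I'll test RNA of known integrity first.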